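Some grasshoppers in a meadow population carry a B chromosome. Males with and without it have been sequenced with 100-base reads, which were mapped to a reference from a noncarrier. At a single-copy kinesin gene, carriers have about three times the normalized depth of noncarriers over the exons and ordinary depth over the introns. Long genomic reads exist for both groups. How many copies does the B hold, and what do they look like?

Depth counts only reads that align. Suppose a carrier has two ordinary copies and n extra ones, and a fraction f of the extra reads align. The normalized carrier-to-noncarrier ratio is R = (2 + nf)/2.

In conserved exons f is near one, so n ≈ 2R − 2, or four here, provided noncarrier coverage is sound. In introns, R approaches one if the extra introns are absent, as in retrocopies, or if they have diverged until f approaches zero. Both structures predict the grasshopper profile, so it cannot establish retrotransposition.

Long reads can span divergent introns while anchored in exons. Map both groups with a genomic aligner. Carrier excess throughout the gene, with many more variants in introns, indicates complete duplicates.

Retrocopy reads instead need intron-sized gaps, which standard genomic alignment can reject. Therefore realign candidates, including clipped and unmapped reads, with a splice-aware tool such as GMAP. Keep this pass separate, since it can leave most ordinary reads unmapped. Direct exon-exon joins support retrocopies. Accept a structure once it explains all the alignments and recurs in other carrier males.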